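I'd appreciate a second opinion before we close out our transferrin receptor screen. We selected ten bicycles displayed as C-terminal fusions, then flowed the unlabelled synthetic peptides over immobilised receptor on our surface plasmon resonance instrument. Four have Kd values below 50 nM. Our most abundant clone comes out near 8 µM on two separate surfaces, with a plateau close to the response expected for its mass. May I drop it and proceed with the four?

Yes, go ahead with the four. The time to withhold judgement on a weak hit is when its only affinity comes from one dye-labelled form. A fluorophore can impair binding even where a phage fusion was tolerated, and the resulting curve may look perfectly normal. You measured unlabelled peptides, so that explanation cannot apply, and making versions labelled at each end would not improve your ranking.

Complete your usual review of reference subtraction and fit quality, list the ten by Kd, and record the abundant clone as a weak binder. Agreement between surfaces and a sensible plateau both support that reading. Its abundance is no reason to overrule the measurement, because a phage carrying several copies of a peptide can be retained even when each copy binds poorly.

Put your next synthesis effort into the four leaders. If you eventually attach a fluorophore or delivery cargo to one, measure the new molecule's affinity then, using today's value as the benchmark.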